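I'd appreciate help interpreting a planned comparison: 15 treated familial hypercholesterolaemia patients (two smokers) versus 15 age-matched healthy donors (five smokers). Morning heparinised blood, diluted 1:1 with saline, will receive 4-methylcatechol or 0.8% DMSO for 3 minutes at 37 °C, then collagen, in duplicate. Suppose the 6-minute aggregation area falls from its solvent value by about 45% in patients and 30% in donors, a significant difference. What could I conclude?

Your design compares each person's blood with its own solvent control, which accounts for the DMSO and much of the variation in platelet count and reactivity. The remaining question is what else differs between the groups.

Smoking is the visible imbalance, but it is too small to be a likely explanation. Smokers make up 33% of donors and 13% of patients, a gap of 20 percentage points. To generate your 15-point difference, smoking would have to reduce inhibition by roughly 75 points. That is implausible when the average inhibition is only 30–45%, and you can check it by looking at the nonsmokers alone.

Treatment matters more for interpretation. Your patients differ in both diagnosis and therapy, and lipid-lowering drugs or apheresis can alter platelet responsiveness. A weaker starting response to collagen can be easier to inhibit, and normalising to solvent does not remove that effect. It could plausibly contribute much of a 15-point gap, although it would still be a real property of these patients' blood. Compare the raw solvent areas and absolute decreases, and record the timing of any apheresis. Check particularly for aspirin or other antiplatelet drugs, since collagen responses depend partly on thromboxane, but I wouldn't assume that anyone is taking them.

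You could conclude that, at the tested concentration, 4-methylcatechol inhibits collagen-induced aggregation in whole blood from both groups, and that proportional inhibition is about 15 percentage points greater in these treated patients. That supports retained, and apparently greater, antiplatelet activity ex vivo in this population. It would not show that familial hypercholesterolaemia itself causes the extra sensitivity, or that the compound prevents thrombosis at concentrations achievable in people. Attributing the difference to disease or therapy would need untreated patients or samples taken before and after treatment, while a claim of greater potency would need concentration–response curves.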